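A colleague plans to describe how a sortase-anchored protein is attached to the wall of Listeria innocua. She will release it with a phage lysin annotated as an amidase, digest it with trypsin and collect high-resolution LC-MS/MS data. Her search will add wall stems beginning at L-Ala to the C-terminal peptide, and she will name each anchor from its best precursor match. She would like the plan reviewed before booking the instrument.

The preparation can stay, but a precursor match cannot name the anchor. A tripeptide of Ala, Glu and meso-diaminopimelate adds 372.164 Da, and so does a tetrapeptide missing its first alanine.

That second form is the main anchor when the catalytic domain of CD27L, also a presumed amidase, releases protein from intact C. difficile. Those stems begin at D-Glu. This is established for only one overexpressed, tagged protein in one strain, so she must check what her Listeria preparation contains.

She should list stems and dimers with and without L-Ala, a difference of 71.037 Da per stem, and keep sugar-bearing candidates. She should then fragment the main anchor ion, using concordant ions that the protein's own residues cannot explain.

For a 372.164 Da stem, loss of Glu (129.043 Da) leaving y ions with an extra 243.122 Da, together with an 89.05 Da loss, indicates Glu first and Ala last. An untrimmed tripeptide is predicted to lose 71.037 or 200.080 Da instead.

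I would approve the plan with these additions, reporting composition alone wherever fragments are absent or conflict.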